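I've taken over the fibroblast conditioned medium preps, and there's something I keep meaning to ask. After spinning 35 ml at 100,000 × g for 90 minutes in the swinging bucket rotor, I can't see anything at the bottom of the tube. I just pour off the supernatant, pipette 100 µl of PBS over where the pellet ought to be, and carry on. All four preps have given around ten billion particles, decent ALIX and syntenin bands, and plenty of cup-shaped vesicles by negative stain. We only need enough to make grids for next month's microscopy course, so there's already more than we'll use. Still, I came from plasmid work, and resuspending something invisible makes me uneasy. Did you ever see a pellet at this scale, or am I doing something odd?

You're not doing anything odd. An invisible pellet is entirely normal from 35 ml of fibroblast conditioned medium. Ten billion small vesicles amount to only micrograms of material, and they settle as a thin, transparent film on the rounded bottom of the tube. A plasmid pellet is much easier to see because precipitated nucleic acid and salt are opaque.

Four preps with consistent counts, ALIX and syntenin bands and plenty of vesicles by negative stain show that you're recovering what you need. In a swinging bucket the pellet lands at the very centre of the bottom, so pipetting your PBS over that spot is exactly right. Carry on as you are. Since the course is next month, keep the material in small aliquots at −80 °C so that each batch of grids comes from a tube thawed only once.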